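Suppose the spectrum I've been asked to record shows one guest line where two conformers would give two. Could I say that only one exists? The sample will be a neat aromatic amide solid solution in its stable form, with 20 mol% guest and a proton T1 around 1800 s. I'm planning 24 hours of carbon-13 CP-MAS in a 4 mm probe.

I'd be claiming absence after very little averaging. Slowly recovering systems permit so few repeats that even a long experiment has a poor detection limit. My whole day amounts to about 37 scans. A conformer making up a fifth of the guest is just 4% of the molecules, so I could easily mistake a mixture for a single conformer.

To decide, I'd need thousands of scans. Dry ball-milling with 1.6 mol% anhydrous CuCl2, at 30 Hz for 30 minutes, can bring T1 to about 1 s while keeping this polymorph, probably by way of spin diffusion to the copper. I'll treat one portion, compare its diffraction with the original's, remeasure T1 and recycle at 1.3 times that. Since milling might shift the populations, I'll also check them by diffraction on an undoped single crystal.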